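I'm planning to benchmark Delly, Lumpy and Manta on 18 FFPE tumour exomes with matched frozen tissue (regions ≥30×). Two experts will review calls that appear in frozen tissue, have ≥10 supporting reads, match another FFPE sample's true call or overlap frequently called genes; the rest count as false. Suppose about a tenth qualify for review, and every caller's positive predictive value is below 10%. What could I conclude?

Your rule caps pooled positive predictive value at about 10%, since only a tenth of calls can be scored true. What matters is whether the other nine tenths really are false. Some could be regional subclones or events missed in frozen tissue, but lifting the value even to 30% would require roughly a quarter of them to be real, despite weak support and no frozen counterpart at 30× or more.

The handling offers a much likelier source. Formalin crosslinks and damages DNA, and heating to reverse the crosslinks leaves short, partly single-stranded fragments. These anneal at short complementary stretches, end repair turns them into chimeras, and PCR copies them. The resulting split reads and discordant pairs look like weakly supported, sample-specific rearrangements, just what your rule rejects. Frozen tissue largely escapes this damage.

You could reasonably conclude that all three callers, as run, produce mostly false calls on FFPE exomes and need filtering or confirmation. Report the values as conditional on your review rule and probably slightly low, and sensitivity as relative to the reviewed truth set. Inspecting a random few hundred excluded calls would tighten the figures, but is unlikely to overturn the conclusion.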